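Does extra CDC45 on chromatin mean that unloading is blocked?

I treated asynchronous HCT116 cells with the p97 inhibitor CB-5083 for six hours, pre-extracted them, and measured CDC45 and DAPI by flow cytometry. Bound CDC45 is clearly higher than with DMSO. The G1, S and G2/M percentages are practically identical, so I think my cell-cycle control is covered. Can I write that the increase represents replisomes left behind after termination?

Best answer: Not yet. Those percentages reflect relative phase lengths, so they stay the same if everything slows together. Six hours of p97 inhibition appears to do just that, and stalled forks hold CDC45 too.

Test whether your cells move. Give parallel dishes 10 µM EdU for 20–30 minutes **before** the drug, and harvest one. Wash the others, add CB-5083 or DMSO, and harvest at three hours, six hours, and when DMSO cells finish S phase. Stain for EdU and DNA. For undivided labelled cells, calculate:

Position = (mean DNA signal − G1 peak)/(G2 peak − G1 peak).

With DMSO, this should climb from about 0.5 towards 1. If treated cells keep pace, and a final EdU pulse in separate dishes shows normal synthesis, excess CDC45 in G2 supports your interpretation. If they lag, you may be counting both stalled and terminated replisomes, even at matched DNA content. In that case, confirm by depleting LRR1 or UBXN7, which can cause retention without lowering EdU incorporation.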